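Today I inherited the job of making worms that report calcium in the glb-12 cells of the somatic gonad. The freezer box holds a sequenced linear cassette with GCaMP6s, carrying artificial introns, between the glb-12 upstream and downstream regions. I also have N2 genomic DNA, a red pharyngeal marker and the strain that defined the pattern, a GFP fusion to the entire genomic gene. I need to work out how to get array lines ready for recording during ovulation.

The pattern I am trying to copy came from the entire gene, whereas my cassette keeps only its ends. That matters because glb-12 needs its own introns for expression in the somatic gonad. Artificial introns do not carry that regulatory information, so injecting the cassette with just a marker could leave me with red pharynxes and nothing to record.

I can put the introns back through the needle. I will amplify and purify three short genomic pieces, one for intron 1, one spanning introns 2 and 3, and one for intron 4. Each goes in at 4 ng/µL, within the working range of 2–6, alongside GCaMP at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. That makes 64.5 ng/µL before any carrier.

Presumably the pieces end up near the promoter as the array assembles, but neither that mechanism nor the responsible intron is established. I will therefore also make lines without them, and examine at least ten animals from several lines against the GFP strain. Only worms with clear gonad expression will go on to recording.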